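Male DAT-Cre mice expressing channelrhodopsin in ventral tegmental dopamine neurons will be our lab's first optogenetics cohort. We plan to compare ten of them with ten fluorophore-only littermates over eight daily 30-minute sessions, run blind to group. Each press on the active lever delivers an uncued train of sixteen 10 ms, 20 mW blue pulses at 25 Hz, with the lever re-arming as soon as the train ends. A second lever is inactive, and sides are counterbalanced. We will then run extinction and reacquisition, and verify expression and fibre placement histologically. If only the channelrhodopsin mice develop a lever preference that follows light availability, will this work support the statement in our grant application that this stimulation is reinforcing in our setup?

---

Immediate re-arming lets a mouse run trains almost back to back, so tissue heating deserves a look. Sixteen 10 ms pulses give 160 ms of light in about 0.64 seconds, which means that even nonstop pressing averages only about 5 mW. That could warm tissue slightly near the fibre tip, but your fluorophore-only littermates get the same light per press. If warmth or a visible flash were enough to establish a preference, they should develop one too.

Dopamine stimulation also increases movement, which could inflate pressing without reinforcing it. General activity would spread across both levers, however, and counterbalancing removes a side bias. An activated mouse might linger and hit the same lever again, adding some presses within a bout, but that would poorly explain a preference that develops over days, fades when the light is withheld and returns when it is restored. With no programmed cue, there is also no tone or lamp to sustain responding in its own right.

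You might wonder whether the neurons will follow every pulse at 25 Hz, or whether repeated trains resemble natural firing. They may not, and some of these cells release glutamate alongside dopamine. Those points would matter for a claim about physiological reward signals or the transmitter responsible. Your statement is only that this stimulation strengthens the action that produces it, which requires neither perfect spike fidelity nor dopamine acting alone.

Ten mice per group could be thin for a subtle effect, particularly if a first cohort includes a few misplaced fibres. Self-stimulation of these neurons is normally a large effect, though, and your histology will identify the misses. They would tend to weaken a group difference rather than create one.

The outcome you describe would support saying that this stimulation is reinforcing in your setup, and I am very confident of that reading. Proceed with the cohort as you have planned it.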